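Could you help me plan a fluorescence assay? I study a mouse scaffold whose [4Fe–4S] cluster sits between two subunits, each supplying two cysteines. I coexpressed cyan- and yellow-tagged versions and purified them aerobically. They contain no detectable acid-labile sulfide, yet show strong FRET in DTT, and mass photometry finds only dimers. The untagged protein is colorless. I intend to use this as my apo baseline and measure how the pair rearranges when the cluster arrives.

Signals like yours can arise when a vacant cluster site captures zinc or another metal during expression or purification. The ion clamps two chains together, producing FRET and a dimer mass with no sulfide present. Your supposed rearrangement might then be metal displacement, so establish the baseline first.

Begin with overnight, room-temperature chelation in 25 mM MOPS, pH 7.0, containing 100 mM dipicolinic acid. Do not substitute a short EDTA exposure. Exchange into degassed, reducing buffer and repeat both measurements alongside untreated protein, keeping concentrations equal. Halved mass and reduced FRET point to a metal clamp, which elemental analysis can test.

Next, measure a properly folded variant with alanine at the bridging positions. It should be monomeric even untreated.

Finally, give the stripped, chelator-free protein 5 mM DTT and up to a twelvefold excess of ferric chloride and sodium sulfide overnight under anaerobic conditions. Desalt and measure promptly without oxygen, since bridging clusters can decay within hours. Rely on mass here, because clusters can quench fluorescence.

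If dimers return only with the cysteines intact, start your assay from stripped monomer and model association.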